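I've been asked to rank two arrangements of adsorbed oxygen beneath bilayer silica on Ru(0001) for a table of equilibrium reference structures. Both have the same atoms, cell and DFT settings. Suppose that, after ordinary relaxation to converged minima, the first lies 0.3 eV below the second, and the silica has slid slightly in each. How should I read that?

The sliding is simply part of reaching a minimum. Sideways freedom would call for a second, pinned calculation if I were finding barriers for reactions beneath this film or passage through it, where the choice can change rate constants enormously. These entries are equilibrium references, so letting the film settle is exactly what they require. I'll take the difference at face value and list the first arrangement as more stable by 0.3 eV per cell at this level of theory.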